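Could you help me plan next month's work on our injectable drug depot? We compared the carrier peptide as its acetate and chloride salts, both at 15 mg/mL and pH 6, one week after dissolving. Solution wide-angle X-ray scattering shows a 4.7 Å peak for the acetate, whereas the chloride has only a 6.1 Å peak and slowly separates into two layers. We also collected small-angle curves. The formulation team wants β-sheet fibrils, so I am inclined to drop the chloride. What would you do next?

Keep the chloride for now. It may contain exactly the fibrils you want, since an oblique arrangement can preserve neighboring strand distances while removing their reflection. The 6.1 Å peak might come from sheet stacking, despite being short of the customary 8–12 Å.

1. Give infrared spectroscopy priority. Prepare each salt free of trifluoroacetate in D₂O, matching concentration and acidity, and wait one week, because assemblies can reorganize. Look for an intense, narrow β-sheet band around 1620 cm⁻¹. A disordered contribution around 1650 cm⁻¹ can accompany it.
2. Image both preparations by cryo-electron microscopy, including the chloride's denser layer.
3. Fit the small-angle curves as elliptical cylinders and compare the areas πab, where a and b are the semiaxes. A larger cross-section, bundling and your phase separation would support altered packing.

If the spectrum and images show β-sheet fibrils, the chloride meets the structural requirement. If the band is absent, investigate other conformations. The stacking explanation rests on analogy with few peptide families, so call it provisional unless you test it on aligned fibrils.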